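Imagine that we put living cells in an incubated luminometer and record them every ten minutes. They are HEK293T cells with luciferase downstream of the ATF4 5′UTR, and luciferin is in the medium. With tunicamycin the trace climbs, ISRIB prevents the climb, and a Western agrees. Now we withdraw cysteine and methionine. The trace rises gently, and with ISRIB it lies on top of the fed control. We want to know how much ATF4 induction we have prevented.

To answer that, we have to lyse some cells. Frequent readings describe luciferase in great detail, but ATF4 has its own transcription and turnover. Under this starvation, ISRIB can hold the reporter at baseline while the protein is only partly reduced. The agreement we saw with tunicamycin does not transfer.

So prepare sister dishes that are fed, starved or given tunicamycin, all with and without drug. Choose a time, note the luminescence, and harvest immediately for blotting. Before normalizing the traces, ask how far the starved signal actually rose. A gentle rise leaves little space to detect an incomplete block.

Now, for each measurement, divide the drop caused by ISRIB by the increase caused by stress. That is (stressed − stressed with drug)/(stressed − unstressed), and it means little if the denominator is near the noise. Show both fractions, and let the blot speak for the protein. Blocked tunicamycin induction tells you the drug worked.

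We don't know why the readouts diverge, or how widely this happens, so measure the difference in your own cells.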